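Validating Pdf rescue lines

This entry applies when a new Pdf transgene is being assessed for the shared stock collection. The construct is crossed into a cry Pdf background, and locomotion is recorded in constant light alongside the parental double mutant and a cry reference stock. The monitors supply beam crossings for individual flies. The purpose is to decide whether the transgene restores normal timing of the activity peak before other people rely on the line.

1. Test all three stocks at about 30, 300 and 1,000 lux, allowing roughly 30 flies per group. The defect being rescued changes with illumination: cry Pdf flies can peak hours late in dim light and hours early in bright light, while cry flies hardly change. At a single setting, an inactive construct could happen to match the reference.

2. Take light readings at tube position, and keep temperature and entrainment uniform. Enter the lamp type and, if available, irradiance, because equal lux can conceal different spectra.

3. Record for nine days, and score phase as each fly's fitted cosine maximum on day two. Unrescued rhythms die away after four or five cycles, making later peaks unreliable.

4. Tabulate period and rhythmicity. Expect the parental stock to run about two hours fast, which affects even early phases, and allow for half or more to become arrhythmic.

5. Subtract the reference circular mean from each other stock's circular mean at the same intensity. Convert each difference with ((difference + 12) mod 24) − 12, since clock time wraps around. Bootstrap flies to test for changes across intensities. Insert extra light levels wherever a jump nears twelve hours and its direction is unclear.

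6. Run the whole set again, as two or three hours of variation between runs is possible. Accept rescue of timing when the line stays close to the reference across the range, including where the parent departs from it. How partial rescues respond to brightness is not established, so check every line.

7. Label the outcome as behavioral rescue. Activity need not follow the molecular clock, so a claim of clock rescue also needs PER amplitude and nuclear versus cytoplasmic staining in the fifth small ventral lateral neuron and CRY-positive dorsal lateral neurons.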